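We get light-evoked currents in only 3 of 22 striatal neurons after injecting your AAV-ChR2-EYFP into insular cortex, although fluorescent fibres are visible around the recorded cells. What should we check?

My first suspicion is too little ChR2 at the terminals or too little light, since fibres can be visible without being excitable. Allow six to eight weeks for expression, and measure the 470 nm output under the objective. Try 2 to 5 ms pulses at around 10 mW/mm², 20 seconds apart, then increase the power.

The quickest way to separate the causes is to patch fluorescent neurons at the injection site. A 500 ms pulse should give hundreds of picoamps, and brief pulses should drive spikes. If responses are weak despite adequate light, check the dose and freeze-thaw history, and inject a fresh aliquot.

If those cells fire reliably, look next at recording position. Insular input is concentrated in ventrolateral striatum and the accumbens, and bright bundles may just be passing through. Record within fine, beaded fibres, using your three responders as a guide, and confirm the injection placement. Large currents in those three would favour patchy innervation.

You could also be missing small inputs. Hold at −70 mV with a caesium internal, 2 to 2.5 mM external calcium and series resistance below 20 MΩ, and average 20 sweeps. If you use TTX, include 100 µM 4-AP to restore release.

Should responses remain rare, inject motor cortex and record in dorsolateral striatum as a positive control. Success there suggests that insular connectivity is sparse where you sampled.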